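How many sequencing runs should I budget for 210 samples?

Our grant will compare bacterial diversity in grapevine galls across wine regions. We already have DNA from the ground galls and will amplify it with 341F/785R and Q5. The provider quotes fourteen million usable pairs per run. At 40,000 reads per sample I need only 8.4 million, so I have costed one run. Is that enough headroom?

Your sum assumes every read is bacterial. With those primers, expect roughly four-fifths or more to be chloroplast and much of the rest mitochondrial. Pencil in a pilot plus at least three runs, conditional on the following change working.

First, line up your primers with grapevine chloroplast and mitochondrial small-subunit sequences. Finish the reverse primer on a base that bacteria share and chloroplast does not. This can cut chloroplast to almost nothing without paying for blockers.

Second, protect that base, because your whole budget depends on it. Q5's proofreading activity should be expected to clip it off, letting chloroplast amplify again. Specify a phosphorothioate bond between the final two nucleotides at the outset, or use non-proofreading Taq. Outcomes are not uniform across labs, and there is one unexplained exception without protection, so test your own setup.

Third, check database coverage with exact matching over the last five bases. Your diversity estimates will probably omit nearly all Cyanobacteria and undercount Chloroflexi, Planctomycetes and Synergistetes. If the grant needs them, cost a different approach.

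Fourth, prepare libraries in one PCR using adapter-tailed primers, followed by gel purification. Adapt this NEBNext programme to Q5: 30 cycles of 30 seconds at 98°C, 30 seconds at 58°C and one minute at 65°C.

Fifth, sequence a handful of extracts spanning your regions with both primer designs. Tally bacteria and each organelle, checking assignments against vine references. Persistent chloroplast means you should inspect the mismatch, linkage and polymerase before spending more.

Finally, compute samples per run as usable pairs × lowest pilot bacterial fraction / (bacterial depth × pooling margin). Only confirmed suppression justifies a provisional 30–90% bacterial share, with mitochondria taking most of what is left. At the low end, 14,000,000 × 0.3 / (40,000 × 1.5) gives 70 samples, hence three runs before controls or repeats. The range is thinly supported, and galls with few bacteria could need extra sequencing or a mitochondrial blocker.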